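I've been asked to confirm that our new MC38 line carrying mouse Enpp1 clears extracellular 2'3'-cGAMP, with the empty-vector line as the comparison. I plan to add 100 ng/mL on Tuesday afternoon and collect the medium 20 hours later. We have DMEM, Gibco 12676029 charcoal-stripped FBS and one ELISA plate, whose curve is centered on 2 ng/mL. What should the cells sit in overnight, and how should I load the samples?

Most people would drop the serum to protect the cGAMP. That could starve my cells for nothing, since this dose lasts overnight on ENPP1-negative MC38 in 10% of this serum, while cells with active ENPP1 degrade it.

I'll test our lot first in replicate wells without cells or inhibitor, with and without serum, for 20 hours at 37 °C. If neither set falls from time zero beyond replicate scatter, I'll keep the serum and add no protective inhibitor. I'll start empty-vector samples at 1:50 (100 divided by 2) and include less diluted samples for the Enpp1 line.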